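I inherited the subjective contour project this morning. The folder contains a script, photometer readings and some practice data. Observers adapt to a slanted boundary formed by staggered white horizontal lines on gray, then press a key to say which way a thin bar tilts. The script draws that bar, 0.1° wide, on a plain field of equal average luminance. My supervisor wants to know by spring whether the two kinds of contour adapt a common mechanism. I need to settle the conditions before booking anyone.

What changes when the test comes on? The contour becomes real, which I intend, but a whole field of white lines also vanishes. Aftereffects weaken across dissimilar backgrounds, and the photometer match does not prevent that. If I found nothing, I could not distinguish separate mechanisms from a change of context. Expressing transfer as a percentage of bar-to-bar adaptation would not help, because that reference keeps its background throughout.

So my priority is to rebuild the test from the adaptor code. I will keep the aperture, field luminance, and the lines' orientation, thickness, spacing and brightness. I will set the stagger to zero, move the continuous lines midway between the adapting positions, and paint the bar over them. The bar should be black, since that is where the benefit is known. Anything else needs piloting.

Could the crossings themselves matter? I need a second version with a 0.5° corridor for the bar, and line ends scattered by up to 0.3° to avoid making another subjective contour.

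I also need deliberate mismatches at equal mean luminance. The existing plain field supplies one. Short vertical segments supply the other, with total length equal to that in the corridor version and positions jittered so the gaps give no hint of tilt.

Lines might bias apparent vertical on their own, so each background gets its own unadapted baseline. I will counterbalance adaptation blocks, fit P(clockwise) = 1/(1 + exp(−a(x − b))) over test angle x, and subtract baseline b from adapted b. My main comparison is matched minus mismatched within each person, with bar-to-bar adaptation as a probably much larger benchmark.

If a drops on texture, the bar may just be harder to judge. Given spare sessions, I will cross two backgrounds between adaptor and test. Similarity should favor both matches, while salience should favor a prominent adaptor with a faint test.

The evidence is slim and the mechanism unsettled, so my own pilot must supply the effect size.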